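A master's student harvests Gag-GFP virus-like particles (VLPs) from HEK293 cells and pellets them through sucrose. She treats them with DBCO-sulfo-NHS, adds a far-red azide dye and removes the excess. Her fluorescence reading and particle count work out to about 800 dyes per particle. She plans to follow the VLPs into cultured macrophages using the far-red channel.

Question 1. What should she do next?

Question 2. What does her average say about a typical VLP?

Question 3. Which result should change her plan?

Answer 1. Test whether co-purified extracellular vesicles alone explain the signal. Calculate their fraction, f = 1 − GFP-positive particles/total particles, and label mock-transfected cells' vesicles with matching culture history, vesicle concentration and chemistry.

Answer 2. It says little. Despite budding from the same cells, a vesicle minority can capture nearly all the dye, leaving roughly one VLP in twenty detectably labelled.

Answer 3. If mock vesicles carry about 800/f dyes each, she may be tracking mainly vesicles. She should confirm this by imaging how many green particles are also far-red.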